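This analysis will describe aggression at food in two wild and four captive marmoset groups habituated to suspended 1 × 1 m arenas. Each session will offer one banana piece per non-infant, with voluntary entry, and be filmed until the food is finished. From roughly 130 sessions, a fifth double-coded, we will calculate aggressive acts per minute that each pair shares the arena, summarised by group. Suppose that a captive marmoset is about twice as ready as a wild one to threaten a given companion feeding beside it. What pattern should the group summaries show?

If the summaries came out wrong despite good coder agreement, I would look first at who supplied the shared minutes. Entry is voluntary, so an animal expecting threats can wait outside, leaving tolerant pairs overrepresented. Double-coding cannot detect that. To erase a twofold difference, though, avoidance would have to halve the captive rate relative to the wild one. With habituated animals, a favoured food and a portion lost by waiting, most have good reason to enter, and wild subordinates can avoid companions too. Some compression is plausible, but complete cancellation is unlikely.

The other place I would look is the denominator. Larger groups offer more targets, and slower eaters offer more time, but dividing by each pair's shared minutes handles both. Even if a threat makes the recipient leave, the clock stops for that pair, so acts per shared minute still reflect readiness to threaten. The remaining gap is that sharing an arena isn't quite the same as feeding side by side. Captive pairs would need to spend about half as much of their shared time feeding within threatening range to hide the effect. On one square metre, with filming ending when the food is gone, that seems too large a difference to expect.

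The four captive groups should therefore tend to show roughly twice the aggressive acts per shared pair-minute of the two wild groups. Calculate each group's rate as total acts divided by total pair-minutes, including peaceful pairs, so that fleeting encounters don't dominate. Report those minutes and the proportion of possible pairs that ever shared, which will expose any marked avoidance. Individual groups may overlap because of their composition or sparse counts, but the expected pattern is higher captive rates, at around two to one.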